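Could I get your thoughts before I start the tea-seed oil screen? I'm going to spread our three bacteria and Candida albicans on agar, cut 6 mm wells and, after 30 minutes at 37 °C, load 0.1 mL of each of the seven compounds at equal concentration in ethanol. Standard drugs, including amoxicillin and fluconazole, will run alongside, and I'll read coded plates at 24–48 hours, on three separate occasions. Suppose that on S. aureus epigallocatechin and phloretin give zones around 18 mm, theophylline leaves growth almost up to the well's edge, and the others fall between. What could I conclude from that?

Each compound enters the agar with 0.1 mL of ethanol, which can itself inhibit growth, and you haven't listed a solvent well. To explain your result, though, ethanol would have to clear several millimetres beyond the rim. Your theophylline well holds the same volume and clears almost nothing, so evaporation and dilution evidently leave the solvent with little effect on S. aureus. An ethanol-only well is still useful, particularly for the other organisms.

From the well, each compound must stay dissolved and diffuse. Some phloretin may precipitate as the ethanol disperses, while some epigallocatechin will bind medium proteins or oxidise, producing peroxide that can contribute to inhibition. Those differences could easily reorder similar zones, but they don't undo the contrast between 18 mm and almost nothing.

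You could conclude that epigallocatechin and phloretin inhibit S. aureus beyond any solvent effect and give the strongest inhibition of the seven in this assay, while theophylline shows little or none at that dose. Equal zones needn't mean equal potency, either between those two or against amoxicillin, and they don't establish killing or activity of the oil itself. I'd take those two forward to broth MICs.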